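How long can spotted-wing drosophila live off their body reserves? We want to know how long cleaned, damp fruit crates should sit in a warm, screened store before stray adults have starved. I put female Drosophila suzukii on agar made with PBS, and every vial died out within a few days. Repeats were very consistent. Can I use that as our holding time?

Not yet, because it could be too short. In D. melanogaster, PBS agar can end life earlier than reserves dictate. Keeping the minerals and buffer of the defined holidic diet stretches survival to as much as ten days or so at 29°C, long enough for late lipid changes to appear. That rests on little evidence, and you must test whether it applies to suzukii.

Autoclave 20 g agar in 850 mL water. Once it reaches 60°C, stir in 100 mL sterile buffer holding 3 g KH₂PO₄, 1 g NaHCO₃ and 3 mL glacial acetic acid. Add individually CaCl₂·6H₂O and MgSO₄ (250 mg each), FeSO₄·7H₂O and ZnSO₄·7H₂O (25 mg each), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg). Top up to a litre. Do confirm my recalled quantities.

At your store's temperature, run this beside PBS agar, water agar and a pH-matched version lacking acetic acid. If another calorie-free medium outlasts PBS, your original figure underestimated endurance. Check triglyceride and glycogen near death, and validate the holding time in real crates.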